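A biochemist studying the protein LC3B would naturally assume that its fast gel band is the lipid-attached form. In purified reactions, though, a soluble intermediate can run there too and inflate the estimate. Spinning down the membranes tells them apart.

A phage biologist might likewise trust one density band and uniform micrographs. Yet two phages of similar density and shape can pass both tests, and sequencing exposes them. Why they persist together through plaque picking is unknown. Both workers need a property on which the species differ.

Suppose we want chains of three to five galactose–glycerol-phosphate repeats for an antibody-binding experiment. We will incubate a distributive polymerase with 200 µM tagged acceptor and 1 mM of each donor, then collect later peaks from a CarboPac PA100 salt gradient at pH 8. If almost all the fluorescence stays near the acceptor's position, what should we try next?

A single coordinate is being asked to identify a fraction. Where related species overlap on it, the fraction looks purer than it is. The parts match as follows:

- The fast band or density band corresponds to the acceptor peak.
- The intermediate or second phage corresponds to short extended chains.
- Pelleting or sequencing corresponds to electrophoresis.

Here the hidden component is the one we want, and we might discard it.

Galactose advances elution of short chains while glycerol-phosphate delays it, so even five repeats can nearly co-elute with acceptor. Keep that fraction and examine it before adding more enzyme or donor. Desalt a portion, mix it equally with 2 M sucrose, and run a 25% polyacrylamide gel beside acceptor and known short products. Image the fluorescence, then stain with Alcian blue and silver. Use the ladder to adjust reaction time.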